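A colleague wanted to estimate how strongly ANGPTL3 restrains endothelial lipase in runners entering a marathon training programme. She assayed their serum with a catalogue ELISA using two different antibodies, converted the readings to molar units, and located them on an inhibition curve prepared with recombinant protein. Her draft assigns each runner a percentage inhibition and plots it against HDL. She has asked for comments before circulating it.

The percentages should come out. Her curve describes mostly trimeric protein, whereas her ELISA also counts full-length monomer, which appears to be inactive and to predominate in serum. Her inhibitor concentrations are probably more than double the true values. Evidence on these proportions is still sparse, so she should measure them in her runners.

She should rerun fasting samples with a single N-terminal monoclonal serving as both biotinylated capture and labelled detector. Only molecules with repeated epitopes can bind both. The standard should be wild-type protein with confirmed trimer content.

To validate this, she should fractionate pooled serum by size exclusion, unspiked and with each of two spikes. Wild type should boost the early trimer peak, while L124A monomer should boost the later total peak with almost no trimer response. She should confirm the monomer by immunoprecipitation and native gel, and check ANGPTL3/8 for cross-reaction.

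The revised figure should plot HDL against trimer concentration, with total, their ratio and ANGPTL3/8 tabulated. Even trimer values are not validated predictors of percentage inhibition in the body.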